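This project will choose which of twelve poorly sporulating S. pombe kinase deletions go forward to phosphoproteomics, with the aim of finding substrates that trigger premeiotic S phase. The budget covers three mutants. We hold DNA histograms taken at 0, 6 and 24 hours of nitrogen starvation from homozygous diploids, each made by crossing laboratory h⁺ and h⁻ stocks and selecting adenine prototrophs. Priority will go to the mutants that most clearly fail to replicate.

The existing histograms will be treated as provisional. Diploids selected by ade6 complementation contain cells expressing only one mating type, which can imitate a 2C arrest, and mating cells, which exaggerate higher DNA contents. Their share is poorly known, so a ranking could send the wrong kinases to mass spectrometry.

Before ranking, each deletion will be introduced into two prototrophic, nonswitching parents, mat1-P H1Δ17 and mat1-M H1Δ17. The mat1 alleles will be linked to hphMX and natMX, respectively, and deletions will carry kanMX. Diploids will be selected on hygromycin plus nourseothricin and used fresh.

A run will be accepted if starved cells largely coexpress map3 and mam1 promoter reporters, wild type sporulates within 24 hours without mating, mei3Δ stays at 2C, and mei4Δ replicates without sporulating.

After clumps are removed, mutants will be ranked by the fraction remaining at 2C across later time points, since synchrony may be loose. Microscopy will identify septating cells and spores. The three chosen mutants will supply protein extracts in this same background.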